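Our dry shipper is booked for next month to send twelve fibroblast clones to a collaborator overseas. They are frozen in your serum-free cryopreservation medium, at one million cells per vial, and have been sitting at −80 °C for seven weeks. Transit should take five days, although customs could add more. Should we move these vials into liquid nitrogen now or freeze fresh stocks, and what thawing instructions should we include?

Move the vials into vapour-phase liquid nitrogen now, carrying them on dry ice. Seven weeks at a steady −80 °C is usually fine for fibroblasts, so fresh stocks are unlikely to be necessary.

After a few days, test-thaw one vial per clone if you have spares, or at least one per freezing batch. Look for viability around 80% or better, good attachment the next day and growth within three days. Refreeze only clones that recover poorly or lack a backup, and use these cultures for mycoplasma testing.

Include these instructions, along with your medium recipe and growth temperature:

1. On arrival, check the temperature logger and transfer the vials straight to vapour-phase storage.
2. Thaw one vial at a time in a 37 °C water bath for one to two minutes, until only a sliver of ice remains, then disinfect the outside.
3. Transfer the cells to a tube and slowly add 9 mL of warm complete medium.
4. Centrifuge at 200 × g for five minutes, discard the supernatant and gently resuspend in 5 mL of medium.
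5. Seed one T25 flask and incubate at the clone's usual temperature and CO2 level.
6. Change the medium the next day and passage at about 80% confluence. If attachment is sparse, keep feeding for a week before giving up.
7. Freeze backup stocks within two or three passages.

Customs delay is the larger risk. Ask for a shipper with a verified hold time of at least 14 days, charge it according to the manufacturer's instructions, and pour off any free liquid. It must travel upright, because lying on its side sharply shortens the hold time.

Have your collaborator confirm import permits beforehand, including any declarations for previous culture in bovine serum, and choose a courier that can recharge the shipper if it is held. Dispatch early in the week with two vials per clone if possible, keeping at least two at home.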